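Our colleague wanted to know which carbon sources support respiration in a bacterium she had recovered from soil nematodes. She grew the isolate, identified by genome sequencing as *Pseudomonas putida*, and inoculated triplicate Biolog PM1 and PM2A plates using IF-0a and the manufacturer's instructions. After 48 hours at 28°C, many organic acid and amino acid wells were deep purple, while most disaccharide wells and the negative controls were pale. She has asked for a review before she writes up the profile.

Keep the standard fluid and score the plates she already has. She should plot each substrate's three curves against the negative controls from the same plates, and call it positive only if it consistently exceeds them. The pale wells can be reported as showing no detectable respiration under these conditions.

The fluid would be a concern if this nematode isolate were *Photorhabdus*. IF-0a is reported to inhibit growth and respiration in that genus, and the few strains examined could not use inorganic nitrogen. Whole plates can then look weak, hiding substrates that the cells can use. The remedy there is ammonium-free M9 salts, with a little Casamino Acids for carbon plates or mannose for nitrogen plates.

Her isolate is *Pseudomonas putida*, however, and other genera should stay in the standard fluid unless a comparison shows inhibition. Her strong signals over pale controls give no reason to run one. Adding Casamino Acids would supply extra carbon and could raise her background. She can go ahead with the write-up, describing the results as respiration, which need not mean growth.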